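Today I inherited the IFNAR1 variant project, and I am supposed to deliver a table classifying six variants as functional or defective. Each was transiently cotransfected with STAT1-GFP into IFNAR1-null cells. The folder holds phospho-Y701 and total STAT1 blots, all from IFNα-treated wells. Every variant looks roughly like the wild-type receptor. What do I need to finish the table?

I need to know whether that band requires a receptor at all. Overexpression alone can put phosphate on Y701, which would make a dead variant look functional. It happens in some systems and not others, for unknown reasons, so I can't assume receptor-free lanes would be empty.

I'll add cells receiving STAT1-GFP without any receptor plasmid, run everything with and without IFNα, and divide treated phospho/total by untreated phospho/total. If the receptor-free cells show a band, I'll drop STAT1-GFP and classify the variants by endogenous STAT1 induction, keeping those same controls.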